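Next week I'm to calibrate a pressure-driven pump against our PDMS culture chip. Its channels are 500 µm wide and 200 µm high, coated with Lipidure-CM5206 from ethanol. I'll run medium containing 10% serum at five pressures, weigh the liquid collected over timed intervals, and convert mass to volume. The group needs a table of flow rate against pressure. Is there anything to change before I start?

The combination of serum and an ethanol-applied coating makes me pause. PDMS prepared that way can pick up albumin from medium just as plain PDMS does. If I were measuring protein recovery or wall fluorescence, I'd want 0.5 wt% polymer in 1:9 (v/v) ethanol/chloroform, which reduces that adsorption.

But I'm weighing liquid that has passed through a channel 200 µm high. An albumin layer is only some nanometres thick, so it would narrow the gap by roughly one part in ten thousand. Even with resistance depending on about the cube of the height, that is far too little to matter for this calibration. Nor could the walls remove enough protein from a continuous supply of serum-containing medium to change its viscosity noticeably.

My effort belongs in holding the temperature steady, clearing bubbles and covering the collection tube against evaporation. At each pressure I'll let the flow settle, then divide collected mass by density and time. I'll keep the ethanol-coated chip and run the calibration as planned.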